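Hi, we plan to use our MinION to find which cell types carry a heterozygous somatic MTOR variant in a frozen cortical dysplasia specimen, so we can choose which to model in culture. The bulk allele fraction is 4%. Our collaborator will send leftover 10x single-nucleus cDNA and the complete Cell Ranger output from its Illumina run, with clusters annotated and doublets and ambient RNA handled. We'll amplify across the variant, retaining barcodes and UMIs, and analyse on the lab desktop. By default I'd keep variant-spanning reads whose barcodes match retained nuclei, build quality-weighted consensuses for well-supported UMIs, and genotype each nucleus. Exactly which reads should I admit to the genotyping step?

At a 4% allele fraction, I expect about 8% of nuclei to be carriers, and most genotyped nuclei will probably yield just one variant-spanning molecule. A few wrongly assigned molecules could therefore implicate the wrong cell type.

Random nanopore errors should largely disappear in well-supported consensuses, and doublets have been handled. Ambient correction doesn't remove molecules from the cDNA, so I'd still hesitate over an isolated mutant call, but it gives me no way to identify individual ambient reads.

PCR chimeras are more tractable. I'm reamplifying a rare target from a pool of molecules with shared adapters, so an incomplete MTOR strand can prime on another cDNA and acquire its barcode and UMI. That barcode will often belong to a retained nucleus. If this happens early, the product becomes a large, unanimous family that passes both default filters. Mutant calls would then leak towards whichever cell types contribute most cDNA.

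Can I recognise those families? The complete Cell Ranger output includes molecule_info.h5, which records the gene assigned to each barcode and UMI pair before my targeted PCR. A pair belonging to another gene exposes a likely chimera, since chance UMI collisions within a nucleus are rare. Swaps between two MTOR molecules escape this check, but they compete with the original molecule's reads, so the consensus offers some protection.

Pairs absent from the Illumina data are ambiguous, because that run won't have sampled everything. Excluding them costs real molecules, but read depth alone can't validate them, and a false cell type could waste months of culture.

I would admit only variant-spanning reads whose barcode and UMI together match, unambiguously after error correction, a molecule that Illumina assigned to MTOR in a retained nucleus. Then I'd build the consensuses as planned, leaving nuclei with only one or two reference molecules unresolved, since a heterozygous carrier can easily look like that.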